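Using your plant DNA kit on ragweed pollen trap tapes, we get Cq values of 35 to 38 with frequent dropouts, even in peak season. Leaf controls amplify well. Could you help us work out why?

The likeliest cause is that the pollen isn't breaking open. Ragweed grains are small and tough, so they can survive grinding that works well for leaves, especially when cushioned by adhesive. Your leaf controls show that the reagents and assay work, but don't test this step.

These are the causes we would consider, in order:

- Lysis may be incomplete. Cut the tape small and beat it in lysis buffer with 0.5 to 1 mm zirconia beads for three 45-second bursts at about 6 m/s, cooling between them. Then incubate at 65 °C for 30 minutes.
- Adhesive may be trapping grains or fouling the purification. Use less tape per tube, spin the lysate and avoid any greasy layer. For petroleum jelly coatings, wash the pollen off with hexane in a fume hood, pellet it, rinse with ethanol and dry before beating.
- Soot and plant debris may be inhibiting the PCR. Add BSA at 0.4 mg/ml or use an inhibitor-tolerant master mix.
- There may be too little template, since a narrow slice of tape can hold few grains even in peak season. Elute in 30 to 50 µl, use 5 µl per 25 µl reaction and choose a multicopy target such as ITS.

To separate these in one run, extract about 1,000 ragweed grains alone and on coated tape, each in duplicate with your current and the stronger disruption. Improvement with stronger beating points to lysis, while a delay only with tape points to adhesive. Also spike dilute leaf DNA into a trap extract and into water, where a lag of more than one or two cycles in the extract indicates inhibition. If everything performs well, count the grains on a matching field segment to check your input. Use unmounted tape for extraction, as stains and mountants can reduce recovery.

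If the signal stays weak, try bead beating in CTAB followed by chloroform extraction, which copes better with greasy samples.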